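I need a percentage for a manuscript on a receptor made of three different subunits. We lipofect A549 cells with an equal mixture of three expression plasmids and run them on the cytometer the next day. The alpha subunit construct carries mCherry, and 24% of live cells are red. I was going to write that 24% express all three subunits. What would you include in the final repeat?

The usual approach lets one color vouch for the whole mixture, but cells can take up thousands of plasmid copies without expressing everything they receive. Only about half of expressing cells may show all three constructs, and adding DNA is unlikely to help.

For the repeat, put distinguishable reporters on beta and gamma too. Compensate with single-plasmid transfections, and set each cutoff using cells given only the other two plasmids. Count live singlets above all three cutoffs, and report them separately from cells showing any color. Compare fixed total DNA with a full dose of each for triple-positive yield, intensity and toxicity.

Meanwhile, multiply your 24% by c / [c + q(1−c)], where c is the triple-positive share of expressing cells and q is the red share of partial cells. For similarly behaving plasmids, q runs from 1/3 to 2/3. Taking c as about half gives roughly 14-18%. Call this an estimate, since the evidence for c is narrow and your repeat will measure it directly.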